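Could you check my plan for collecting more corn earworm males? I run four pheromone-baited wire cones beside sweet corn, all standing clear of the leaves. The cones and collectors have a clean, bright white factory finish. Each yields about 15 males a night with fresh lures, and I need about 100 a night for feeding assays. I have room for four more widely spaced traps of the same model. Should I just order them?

Earworm catches depend partly on how brightly a trap stands out from foliage, because males appear to steer by sight as well as scent at night. That is why bare gray wire benefits from a white cheesecloth wrap. Your cones and collectors are already white and unobstructed, so there is no dull surface to correct. Order the four traps and keep the same lures and spacing. Eight should supply roughly 120 males a night if the flight holds and the new positions are as good as the old.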